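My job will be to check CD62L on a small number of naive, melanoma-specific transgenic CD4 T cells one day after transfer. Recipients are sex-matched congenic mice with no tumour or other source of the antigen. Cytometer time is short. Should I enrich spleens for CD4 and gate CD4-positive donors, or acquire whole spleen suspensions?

Rejection is the usual fear with transfers, but one day in matched congenic hosts gives no reason for it.

Enrichment does stake everything on a single characteristic, and real cases without it vanish before anyone can inspect them. I think of prion testing, where insisting on a band shift after digestion misses contamination on steel that survives unshifted. For me to suffer that kind of loss, some donors would have to lack CD4. Many do when activated cells spend a week in tumour-bearing lung, and a CD4 gate then misses the better killers.

Mine will be naive and will meet no antigen. Resting mature CD4 T cells keep their coreceptor, so there is no sizeable negative subset to lose. I will take the first option, which saves acquiring millions of irrelevant cells: enrich for CD4, gate live CD4-positive singlets with the donor marker, and read CD62L.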